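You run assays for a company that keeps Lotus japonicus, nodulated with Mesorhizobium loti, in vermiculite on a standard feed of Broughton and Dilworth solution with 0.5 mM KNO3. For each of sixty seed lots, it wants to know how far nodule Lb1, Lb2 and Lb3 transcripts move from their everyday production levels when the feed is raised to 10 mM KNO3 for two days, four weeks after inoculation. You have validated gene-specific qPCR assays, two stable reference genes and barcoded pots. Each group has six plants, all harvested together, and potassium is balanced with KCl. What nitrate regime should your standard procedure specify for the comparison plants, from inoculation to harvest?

The quantity wanted is a change from everyday production levels, so the comparison plants must represent what the company normally grows. Those plants receive 0.5 mM KNO3, and any departure from that feed would need to remove a real source of error.

A nitrate-free baseline might seem cleaner, since nitrate can suppress nodule function and leghaemoglobin expression. However, 0.5 mM is a low supply compatible with good nodulation, and whatever effect it has on Lb1, Lb2 or Lb3 is part of the production state being measured. Omitting it from inoculation could alter early growth and nodule development, while withdrawing it for the last two days would impose a second treatment. Either would give a fold change against the wrong denominator.

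Nitrate in the vermiculite may drift between feeds through uptake and evaporation. That also happens in production, and both groups share the same history for four weeks, after which the feeds differ twentyfold. Seed lots may differ in vigour or resting expression, but comparing each lot with its own baseline accounts for this. Harvesting together matches nodule age and time of day, so a separate pretreatment harvest adds nothing necessary.

The raised feed brings an extra 9.5 mM potassium, which the stated KCl balance matches, along with approximately the same osmotic load. The accompanying chloride is modest and lasts only two days, so it is unlikely to rival the nitrate response. Confusion among the similar transcripts and errors of normalisation are already covered by the validated assays and stable reference genes.

Specify Broughton and Dilworth solution with 0.5 mM KNO3 for the comparison plants continuously from inoculation to harvest. During the final two days, feed them on the same schedule as the treated plants, including the planned 9.5 mM KCl balance. There is little doubt that this is the right baseline for the company's question.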